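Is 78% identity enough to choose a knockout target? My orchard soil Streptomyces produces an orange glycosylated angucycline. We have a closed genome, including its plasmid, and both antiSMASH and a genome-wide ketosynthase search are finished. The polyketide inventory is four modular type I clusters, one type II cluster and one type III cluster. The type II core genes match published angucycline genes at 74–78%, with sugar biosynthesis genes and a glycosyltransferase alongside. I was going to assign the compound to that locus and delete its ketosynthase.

Scores like these arise because type II core genes stay recognizably similar as their pathways diverge. They say more about ancestry than about the finished molecule. That causes trouble when a genome offers several type II candidates, since the real producer may score below a rival on every core gene.

Your closed genome has only one type II cluster. Angucycline backbones are made by type II systems, so the modular type I and type III loci are not competing candidates. The neighboring sugar genes also fit your compound. Go ahead as planned.

Confirm that the ketosynthase, chain length factor and acyl carrier protein genes are intact, and annotate the locus as the putative source. Delete the ketosynthase in frame to avoid disturbing downstream genes. Then grow the parent, mutant and complemented mutant under the same producing conditions and compare their extracts by LC-MS. Assignments from sequence alone have a mixed record across labs, so check that the compound vanishes in the mutant and returns on complementation before you drop the word "putative."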